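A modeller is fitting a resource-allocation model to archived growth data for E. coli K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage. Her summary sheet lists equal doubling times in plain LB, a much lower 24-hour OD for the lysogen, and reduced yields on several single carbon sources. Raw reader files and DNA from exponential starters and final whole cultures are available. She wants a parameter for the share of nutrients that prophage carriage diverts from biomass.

First check the raw curves for biomass that formed and then disappeared. Define fractional loss as L = 1 − final OD/peak OD. Then final OD = peak OD × (1 − L), so fitting endpoints alone charges any lysis to metabolism.

That error can be severalfold. With this phage or close relatives, K-12 can grow normally in LB, then crash early in stationary phase to roughly 10-30% of the parent's final OD, apparently through unprompted induction. The evidence is narrow, and other Stx2a phages may differ. Uninduced 933W lysogens can release no detectable phage.

A dormant prophage replicates with the chromosome, whereas an induced one outpaces it. Because each PCR cycle roughly doubles the product, their copy ratio is proportional to 2^(−ΔCt), where ΔCt = Ct(phage) − Ct(chromosome). Dividing the final ratio by the starter ratio gives 2^(−ΔΔCt).

Calculate this for every medium. Where OD falls and the ratio rises sharply, give the model a lysis term. Estimate nutrient diversion from minimal-medium defects that do not track the copy increase.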